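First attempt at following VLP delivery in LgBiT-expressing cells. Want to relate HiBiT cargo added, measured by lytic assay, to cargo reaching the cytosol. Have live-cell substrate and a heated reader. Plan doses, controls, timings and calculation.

I'd start with a dose series and time course, reporting delivery as a relative index.

1. Seed 10,000 to 20,000 cells per well overnight in white 96-well plates.
2. Quantify input against lytic HiBiT standards. Untagged MMLV/VSV-G particles can give lytic signal that buffer blanks miss, so subtract the reading from a capsid-matched untagged prep, especially for scarce cargo. Then prepare five threefold dilutions in triplicate, starting at 10 µL per 100 µL.
3. Include cells alone, untagged particles to set the live-cell background separately, envelope-free particles matched for HiBiT, and particles with DrkBiT peptide to suppress extracellular signal.
4. Equilibrate with substrate at 37 °C in HEPES-buffered medium, add particles, and read every 10 minutes. Standard substrate lasts about two hours, so use Endurazine for longer runs.
5. Wash and lyse parallel wells with excess LgBiT to measure cell-associated cargo.

Plot background-subtracted live signal at a fixed time against femtomoles added, and compare the linear slopes. Absolute percentages need calibration because live and lytic brightness differ.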